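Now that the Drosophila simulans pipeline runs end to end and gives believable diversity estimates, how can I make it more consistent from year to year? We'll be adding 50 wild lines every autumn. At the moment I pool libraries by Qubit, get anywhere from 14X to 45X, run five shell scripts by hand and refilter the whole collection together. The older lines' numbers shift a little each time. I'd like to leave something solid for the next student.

The biggest gain will come from processing each line independently under frozen rules. Your older numbers most likely move because filters on missingness, allele frequency and total depth change which sites survive whenever the collection grows.

1. Freeze the reference and a mask of repeats and unreliable regions, built once from your current lines.

2. Call each line separately, keeping invariant sites. Reasonable starting filters are mapping quality 30, base quality 20 and depth between 8 and twice that line's median, treating the X separately if you sequence males. Record failures as missing, never as reference.

3. Merge those calls without further cohort filters and calculate diversity with pixy. Avoid minor allele frequency cutoffs, which bias it. Don't require calls in most or all lines either: variable sites fail most often, and each new line is another chance to fail, so diversity can creep downward. Collection-wide estimates will still change, but an old line's numbers won't.

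4. Even out the coverage, since shallow lines tend to look too much like the reference. Qubit ignores fragment size and counts DNA that won't sequence, so run the pool shallowly first and rebalance from the read counts, or use qPCR if a trial run is awkward. Aim for 30X initially, then plot each line's distance to the reference against depth and fix your minimum where it levels off. Top up anything below that, or use it only in comparisons with lines of similar depth.

5. Wrap the five scripts in Snakemake, driven by one sample sheet, with the code in Git and software versions fixed in a container. Have it flag low coverage, contamination and stray D. melanogaster.

6. Include DNA from the same control line every autumn to reveal batch effects, and keep the library kit, sex and generations of inbreeding consistent.

7. Archive a numbered release each year, with raw reads, settings and results.

Joint genotyping is still useful for finding rare variants, so keep the GVCFs or BAMs and run it separately when needed. Reprocess the existing lines once under the new rules, then ask a labmate to reproduce a small test set from the README alone. Wherever they get stuck, the next student would too.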